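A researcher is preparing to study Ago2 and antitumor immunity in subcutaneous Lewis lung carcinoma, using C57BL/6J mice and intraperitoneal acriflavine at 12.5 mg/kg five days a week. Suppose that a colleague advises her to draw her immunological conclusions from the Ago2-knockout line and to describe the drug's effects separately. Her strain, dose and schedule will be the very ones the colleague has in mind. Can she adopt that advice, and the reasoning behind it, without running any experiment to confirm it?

She can safely base her claims about Ago2 loss on the knockout. She does need a check before saying how the drug behaves in her mice, because results differ from one laboratory to another.

The advice has a solid basis. Under these conditions, drug and deletion each cut growth by about half, and the drug's effect vanishes in knockout tumors and returns with Ago2. Yet leukocytes rise about threefold after deletion and drop to around half with acriflavine. Taking away T and B cells abolishes the benefit of deletion and leaves that of the drug intact. Injury to host immune cells could explain the drop, as could weaker recruitment, but both are unproven.

Growth curves, reporter assays and steady body weight will not reveal whether this happens in her hands. The following steps will.

1. Implant wild-type and knockout cells, and randomize mice with wild-type tumors to acriflavine or vehicle. Give the knockout group vehicle too, so that handling is alike.
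2. Collect tumors from all three groups around treatment day five, and from further mice about 17 days after implantation. Shared dates keep tumor age from being confused with treatment.
3. Weigh and dissociate each sample, count live CD45+ cells using counting beads, and divide the total by the mass in milligrams.
4. Follow growth of the same three groups in immunocompetent and Rag2-deficient mice.
5. Within each host, compare drug with vehicle and knockout with wild type. A benefit that disappears in Rag2-deficient mice depends on adaptive immunity.

If acriflavine shifts infiltration the same way as deletion and has the same dependence on adaptive immunity, she may use it as a substitute. If it fails either test, she should report its effects separately and rest the mechanism on the knockout.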